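# Quantifying calcium with dual-energy CT software built for iodine

At abdomen size, the default iodine beam-hardening correction in syngo.via LiverVNC gives wrong calcium values, even when you enter calcium's dual-energy ratio (the slope of low-energy against high-energy HU across concentrations). In sequential 80/140 kV scans, calcium remains in the virtual non-calcium image and concentration reads roughly a fifth too low. In split-filter scans, virtual non-calcium values can saturate at either end of the HU scale: low with a head-derived ratio, and high with a body-derived one.

The correction assumes a head-sized ratio and applies a size adjustment suited to iodine. Calcium's ratio changes less with size, so calcium is overcorrected, and entering a body-derived ratio counts size twice. Reducing noise does not remove the bias.

From head to abdomen, the ratio can rise in sequential scans yet fall in split-filter scans on the same scanner. Measure your trend before predicting the direction of the bias.

Turn the correction off and enter a calcium ratio measured with your technique in a subject-sized phantom. On a SOMATOM Definition Edge, the 20 cm and 35 cm ratios are 1.52 and 1.57 for sequential scans, and 1.19 and 1.14 for split-filter scans. Each size needs its own ratio: at high concentrations, swapping them causes errors of roughly 60 HU in sequential scans and 200 HU in split-filter scans.

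This fix is established on that scanner with syngo.via VB30, in phantoms of those sizes, for 50–300 mg/ml calcium. Accuracy in patients may be lower.

To detect bias on other systems, scan 50, 100 and 300 mg/ml inserts in a subject-sized phantom, alongside a calcium-free control of the same base material. Read the control in the ordinary mixed image, because decomposition could corrupt it too. Process with your usual settings, then with the correction off and a matched ratio fitted on a separate scan. If your usual virtual non-calcium values match the control within your tolerance, keep those settings. If only the matched settings pass, adopt them. If both fail, trust neither.

With a head-derived ratio for the material being measured, the correction can stay on in sequential scans for iodine at either size and for calcium at head size. Split-filter scans can still be off by tens of HU in those cases. For abdominal or split-filter calcium work, turn the correction off and use a size-matched ratio.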